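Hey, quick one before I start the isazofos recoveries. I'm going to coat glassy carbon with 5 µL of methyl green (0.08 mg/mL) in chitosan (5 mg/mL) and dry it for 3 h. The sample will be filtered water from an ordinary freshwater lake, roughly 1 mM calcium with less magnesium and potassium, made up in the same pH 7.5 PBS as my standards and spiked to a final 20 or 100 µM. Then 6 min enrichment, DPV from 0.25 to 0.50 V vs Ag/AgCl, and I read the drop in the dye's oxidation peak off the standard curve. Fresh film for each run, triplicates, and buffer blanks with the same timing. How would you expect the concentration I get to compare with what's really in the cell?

Let's put the lake's ions beside the buffer's and ask whether they could suppress the dye peak. Ordinary PBS contains roughly 150 mM salt, usually including a few millimolar potassium, so the lake changes ionic strength by only a few percent. Calcium outnumbers isazofos ten to fifty times, but it is not electroactive here and has little reason to bind a cationic dye. Magnesium is similar, and trace glucose barely reacts on carbon in this window. Some calcium phosphate could form, but 1 mM calcium cannot exhaust roughly 10 mM phosphate.

Does anything run out? We deposit 0.4 µg of dye, a little under 1 nmol. Assuming a 5 mL cell, we have 100–500 nmol of isazofos, so enrichment barely depletes the solution. That excess needn't saturate the film, because diffusion to a typical 3 mm disc delivers only roughly 0.1–0.3 nmol in six minutes without stirring. Any curvature will also appear in standards spanning our spikes.

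We might lose some dye during immersion, but fresh films and identical timing make that loss common to blanks, standards and samples, with nothing accumulating between runs.

We should therefore get close to the true concentration in the cell, about 20 and 100 µM. As a rough expectation, recoveries should be around 90–110%, with more relative scatter at the lower spike and no appreciable bias from these ions. We can go ahead as planned, reading the unspiked lake water alongside to establish its starting level.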